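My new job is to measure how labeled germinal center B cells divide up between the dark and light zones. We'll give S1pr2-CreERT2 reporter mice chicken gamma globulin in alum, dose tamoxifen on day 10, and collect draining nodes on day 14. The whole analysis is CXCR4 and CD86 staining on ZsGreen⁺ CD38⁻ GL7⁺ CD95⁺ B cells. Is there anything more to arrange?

This label needs care when it is used to assign an origin to memory cells. It also marks activated B cells, and some labeled memory has divided little and may not come from germinal centers. Labs differ on that, so a memory project would call for checking the cells.

My cells, though, are CD38⁻ GL7⁺ CD95⁺, which identifies them as current germinal center cells independently of the label. I'll go ahead as planned, scoring CXCR4-high CD86-low cells as dark zone and CXCR4-low CD86-high cells as light zone, and report both fractions per mouse.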